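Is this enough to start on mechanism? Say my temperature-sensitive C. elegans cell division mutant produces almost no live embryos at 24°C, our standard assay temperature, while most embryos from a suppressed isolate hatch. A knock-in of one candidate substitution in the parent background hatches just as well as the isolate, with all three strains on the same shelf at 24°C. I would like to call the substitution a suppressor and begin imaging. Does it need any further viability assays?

That is enough, and you can go ahead. Extra assays matter when a knock-in rescues weakly or not at all at the standard temperature. A true suppressor can behave that way, as is known from one worm allele, so discarding it on that result would be risky. You would then compare it with the parent about half a degree cooler, and undo the change in the original isolate before giving up on it.

Your knock-in matches the isolate at the standard temperature, so there is no missing rescue to look for. The parent on the same shelf shows that the conditions really are restrictive, and the knock-in shows that the substitution is sufficient in that background. Cooler plates would not change your conclusion, and you don't need a reversion to justify keeping the candidate.

Report hatched embryos over total embryos for all three strains, with the counts and the temperature at the plates. Call the substitution a suppressor and start your imaging.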